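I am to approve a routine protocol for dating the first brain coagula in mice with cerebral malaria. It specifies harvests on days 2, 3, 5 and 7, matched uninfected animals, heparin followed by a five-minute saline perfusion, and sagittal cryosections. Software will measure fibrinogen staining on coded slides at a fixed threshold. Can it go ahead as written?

Observer bias would be most people's first question, but coded slides and automatic scoring answer it. What bothers me is that something is removed before measurement. If the target is easier to lose at one stage, uneven recovery will pass for a time course. Crab hormone-storing organs do this: their hormone-rich parts tear away most readily around the molt, mimicking release.

My fragile stage is the beginning. Day 7 occlusions should stay put, whereas day 3 coagula drift, attach weakly and dissolve. Heparin and saline would probably clear them, and I could report onset days late with perfectly tidy controls.

I need an onset readout that involves no perfusion. I'll drop the heparin and add live two-photon imaging of fluorescent fibrinogen, recording for 15–45 minutes on the early days. Failing microscope access, I'll pilot unperfused brains, promptly halved and immersed in cold 4% paraformaldehyde for about 24 hours. In those I'll count discrete aggregates confirmed by fibrin-specific staining, against unperfused, uninfected brains with the same delay to fixation.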